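In ungrazed grassland of semi-arid northern China, summer leaves of wild C4 herbs average about 2‰ higher in δ15N than those of biennial and perennial C3 herbs, and are higher within most sites. This matters when you reconstruct animal diets from isotopes. Such forage could raise consumer δ13C and δ15N together, so reading a joint rise as manured fodder risks inferring management where there was none.

The gap may reflect differences in nitrogen metabolism or uptake between C3 and C4 plants. It could instead reflect life history, since the C4 herbs concerned are weedy annuals. Its size depends heavily on species, with amaranth well above saltwort and foxtail grass. Results also differ between labs, with C3 plants sometimes coming out higher, so check the offset locally, whatever your region.

No C3–C4 correction is needed when your consumer groups get the same share of their nitrogen from the same C4 plants, when neither eats C4 plants, or when you compare one crop species between manured and unmanured plots. Otherwise, proceed as follows, with group 2 as the one suspected of eating manured fodder.

1. Compare δ15N and nitrogen concentration in the main C3 and C4 forage species at several unmanured sites, using existing data if available. Compare plants growing together, because baseline differences between sites can exceed the gap. Calculate the offset, D, as C4 minus C3 δ15N, weighting species by their likely contribution to dietary nitrogen.

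2. Estimate each consumer group's C4 fraction, f, from δ13C. If the forages differ in nitrogen concentration, replace f with f × N4 / (f × N4 + (1 − f) × N3), where N4 and N3 are the C4 and C3 concentrations.

3. For comparable animals sharing a baseline, wild forage predicts a δ15N difference, group 2 minus group 1, of D × (f2 − f1). Keep the sign of D, and skip the correction if D is tightly around zero. If D is unavailable or too noisy, report whether your conclusion survives positive, zero and negative offsets.

4. Subtract the prediction from the observed difference, carrying through the uncertainty in D, diet and group means.

A residual indistinguishable from zero means wild forage is sufficient to explain the difference, without excluding crop fodder. A clearly positive residual makes manuring a candidate, alongside unrecognized baseline differences, dung-enriched pasture and physiological effects. Before inferring manuring, establish the local offset and subtract what wild forage alone predicts.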